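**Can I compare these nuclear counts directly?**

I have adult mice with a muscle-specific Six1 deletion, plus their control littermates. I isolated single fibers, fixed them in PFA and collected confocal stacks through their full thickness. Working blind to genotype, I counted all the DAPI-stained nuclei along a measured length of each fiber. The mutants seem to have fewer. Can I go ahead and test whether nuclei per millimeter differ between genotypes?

**Best answer**

Fluorescence counts arise when a label makes an object bright enough to score. If that label is an antibody against a protein the mutation lowers, as can happen with PAX7 in Six mutants, cells can drop out of the count while still being present. You counted with DAPI, however, which binds DNA, so a nucleus stays visible whatever happens to Six1 target genes. Your usual analysis is appropriate. Calculate nuclei per millimeter, average the fibers within each mouse, and compare genotypes with the mouse as the replicate.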